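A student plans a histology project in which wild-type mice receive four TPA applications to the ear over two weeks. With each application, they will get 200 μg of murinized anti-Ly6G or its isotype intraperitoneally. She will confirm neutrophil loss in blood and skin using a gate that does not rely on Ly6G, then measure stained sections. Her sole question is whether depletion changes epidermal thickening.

Question 1: When is confirming neutrophil loss insufficient?

Answer: This antibody also boosts blood monocytes in TPA-treated mice. An untested phenotype therefore requires counts of both populations, followed by a rat 1A8 comparison if monocytes increase.

Question 2: Does that concern affect her outcome?

Answer: No. TPA-induced epidermal thickening is unaffected by either the murinized antibody, which raises monocytes, or the rat antibody, which does not detectably raise them.

Question 3: How should she proceed?

Answer: She should verify depletion and measure thickness in her two groups, just as she intended.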